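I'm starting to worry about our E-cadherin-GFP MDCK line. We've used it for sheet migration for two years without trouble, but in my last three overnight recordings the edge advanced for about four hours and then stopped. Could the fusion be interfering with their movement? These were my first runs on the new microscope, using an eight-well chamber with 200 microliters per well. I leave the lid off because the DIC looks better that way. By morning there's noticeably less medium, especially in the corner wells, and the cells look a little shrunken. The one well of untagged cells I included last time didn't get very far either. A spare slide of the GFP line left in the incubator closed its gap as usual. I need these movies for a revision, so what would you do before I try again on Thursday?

Evaporation is almost certainly making your medium hypertonic. The untagged cells stalled too and your incubator slide closed, so the fusion looks fine. Before Thursday:

1. Get a glass DIC lid, or cover the wells with a large coverslip. Alternatively, overlay with embryo-grade mineral oil, unless you're using lipophilic drugs.
2. Use 300 to 400 microliters per well, fill spare wells with sterile water, and put samples centrally.
3. Fill the humidifier and verify 37°C in a well and 5% CO2. If gas delivery is unreliable, add 20 mM HEPES.
4. Run both lines overnight, weighing the slide before and after. Aim for under 5% liquid loss.

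If they still stall, compare imaged and unilluminated wells. Reduce exposure if only imaged cells stop, and recheck temperature and pH if both do.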